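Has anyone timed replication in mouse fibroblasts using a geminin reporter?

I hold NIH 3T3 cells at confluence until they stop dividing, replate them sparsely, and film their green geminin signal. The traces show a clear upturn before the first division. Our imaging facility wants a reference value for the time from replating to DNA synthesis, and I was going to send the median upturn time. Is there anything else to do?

Check the upturn against EdU first. It reports APC/C-Cdh1 inactivation, which can precede detectable synthesis when cells leave quiescence. In human MCF10A cells, the gap is about an hour after mitogen starvation and near zero during continuous cycling. Support for that figure is narrow, and both your line and your form of arrest differ, so your gap could be different or absent.

Film replated and cycling cultures together. Locate each upturn, t0, by fitting F(t) = a + b·t + c·max(0, t − t0) locally, with the same procedure everywhere. As many cells reach S phase, label with EdU for 10–15 minutes, fix straight away, and match nuclei to tracks. Make 20–30 minute bins of time since t0, aiming for over 50 cells apiece. Each culture's delay, d, is the point from which median EdU stays above that of reporter-low G1 cells.

Verify that d repeats between experiments and is near zero in cycling cultures. Then send the median of t0 + d − replating time. Without that calibration, describe your number as time to APC/C-Cdh1 inactivation.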